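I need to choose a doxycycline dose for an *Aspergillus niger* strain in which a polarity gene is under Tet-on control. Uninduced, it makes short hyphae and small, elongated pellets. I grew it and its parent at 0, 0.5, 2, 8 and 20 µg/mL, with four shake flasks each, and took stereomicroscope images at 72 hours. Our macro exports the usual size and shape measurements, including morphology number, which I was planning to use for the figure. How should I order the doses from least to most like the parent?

Order them by their separate gaps from the parent in diameter, aspect ratio and pelleted percentage, and hold solidity back until you have looked at the pellet surfaces.

Morphology number could make a working dose look useless. It is blind to size and behaves roughly as (S/AR)^1.5, where AR is aspect ratio and S is solidity, or area over convex hull area. Evenly stunted hyphae make a fairly smooth pellet. Partial induction can restore long hyphae in scattered patches, lowering S just as the pellet rounds up. If both S and AR drop by a tenth, the score stays where it was.

1. Inspect outlined images and set area cutoffs for debris, dispersed mycelium and pellets. Exclude mats, or dilute and reimage those samples.
2. For every flask, calculate the pelleted percentage as 100 × pellet area / total fungal area.
3. Give that percentage, diameter, area, aspect ratio, solidity and morphology number their own panels against dose, showing flask summaries for both strains.
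4. Calculate each gap from the parent at the same doxycycline concentration. Estimate intervals from the four flasks and compare adjacent doses.
5. Where the panels disagree, examine the edges at higher magnification. This is the crucial check, because healthy outgrowth, damage and bad segmentation can all reduce solidity.
6. Rank on the three gaps named above, since area mostly repeats diameter. Admit solidity only if the images show that it follows recovery. Otherwise it will also bias any combined distance. State ties, conflicts and lingering defects, such as full-sized pellets that remain elongated.
7. Grow young hyphae on agar at the same doses, and see whether hyphal length and length per branch support your order.

The evidence for this pattern is limited to one gene, and its cause was judged by eye, so confirm it in your strain at step 5.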